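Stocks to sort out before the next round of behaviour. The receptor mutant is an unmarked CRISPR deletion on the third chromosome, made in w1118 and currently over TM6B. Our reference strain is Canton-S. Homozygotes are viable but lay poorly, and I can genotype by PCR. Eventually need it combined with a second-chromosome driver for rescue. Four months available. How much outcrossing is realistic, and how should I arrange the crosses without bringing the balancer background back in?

Five backcrosses are realistic. Four months gives about ten generations at 25°C, leaving three or four for building stocks and one for expansion. Drop TM6B immediately and follow the deletion by PCR.

1. Cross deletion/TM6B males to Canton-S virgins. Keep non-Tubby, non-Humeral sons, which all carry the deletion and a Canton-S X, so w1118 is already gone.

2. Cross these to Canton-S virgins and collect virgin daughters. Use female carriers from here, since males do not recombine.

3. For backcrosses three to five, set up about twelve single females with Canton-S males, genotype the mothers once larvae appear, and keep carrier vials. Maintain two independent lineages.

4. Backcross the driver in parallel, along with your UAS rescue construct. Follow these by PCR too, since wild-type white masks mini-white.

5. Cross deletion carriers to driver carriers, then intercross double carriers in single pairs, genotyping after mating. Only one offspring in sixteen is doubly homozygous, so fix the loci over two generations, using assays that detect both wild-type and modified alleles. Build the UAS and deletion stock alongside. A third-chromosome UAS needs recombining with the deletion, so start that during backcrossing.

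6. Given the poor laying, keep a PCR-selected heterozygous backup. If homozygous mothers cannot supply enough flies, first try more females in well-yeasted bottles, since heterozygous mothers give mixed progeny that you cannot sort by eye.

If you need visible sorting for large behavioural groups, start backcrossing TM6B to Canton-S now. This replaces the other chromosomes in that stock, while the balancer itself exchanges very little with your cleaned third. You can then cross balanced mothers to homozygous fathers and test non-balancer offspring, keeping maternal genotype consistent between rescue and mutant controls.

DNA near the deletion will still come from the original stock, so compare the rescue with driver-only and UAS-only controls in the mutant background. If time slips, stop at four backcrosses and keep those controls.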